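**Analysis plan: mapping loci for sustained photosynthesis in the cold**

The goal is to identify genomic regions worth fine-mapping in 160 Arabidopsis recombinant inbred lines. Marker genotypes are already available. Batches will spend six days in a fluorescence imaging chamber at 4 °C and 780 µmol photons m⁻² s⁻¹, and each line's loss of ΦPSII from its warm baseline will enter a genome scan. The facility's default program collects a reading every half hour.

We will replace the default with a 60-minute interval before phenotyping begins. Saturating pulses delivered more often can substantially inhibit chilled plants while barely changing their light dose. A scan of half-hourly data might therefore locate genes for tolerance of the measurement.

After staged light increases, one acclimation day and one warm baseline day, we will cool the plants and obtain ΦPSII = (Fm′ − F′)/Fm′ hourly in the light. Fv/Fm will be recorded before dawn. Any daytime dark relaxation will be held to two minutes, as longer interruptions may be stressful.

The safe interval is poorly established. We will first run both parents for the full six days, measured either hourly or only before dawn, and compare daily Fv/Fm and a single final ΦPSII. Lower values under hourly measurement will mean adopting a longer interval.

Both parents will also appear in every batch. Batch can account for most of the variation in ΦPSII, so we will estimate batch and genotype variance and defer fine-mapping if batch dominates.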